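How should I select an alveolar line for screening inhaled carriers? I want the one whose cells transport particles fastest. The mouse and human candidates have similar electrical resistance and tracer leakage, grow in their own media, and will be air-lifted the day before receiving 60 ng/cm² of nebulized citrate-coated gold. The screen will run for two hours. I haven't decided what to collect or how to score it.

**Best answer:** Leakiness is the usual worry, but your barrier measurements already match.

Look instead at the day in which each candidate conditions its own surroundings. Whenever a score responds to a side trait as well as the intended one, groups differing in that trait get ranked wrongly. Ecologists meet this in merged land cover maps, where scores fall when the source maps disagree, so species in badly mapped places seem to avoid almost every habitat.

Your side trait is the liquid that accumulates over the cells. A deeper layer dilutes the gold and lengthens its journey, probably delaying it. You could reject a perfectly fast epithelium for being wet.

Layers can differ severalfold between lines, so equal doses per area don't guarantee equal exposure. Reserve about ten spare inserts per line and pipette off their liquid at exposure time, without rinsing. Depth in µm is 10 × volume (µL) / area (cm²). Below about 10 µm, report an upper bound or use confocal imaging. Add the depth your nebulizer deposits.

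At 2 and 24 hours, collect surface liquid with two rinses, keeping it separate from cells and basal medium. If the wetter candidate holds gold apically and later catches up, equalize depths, recheck the barriers and repeat before choosing.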